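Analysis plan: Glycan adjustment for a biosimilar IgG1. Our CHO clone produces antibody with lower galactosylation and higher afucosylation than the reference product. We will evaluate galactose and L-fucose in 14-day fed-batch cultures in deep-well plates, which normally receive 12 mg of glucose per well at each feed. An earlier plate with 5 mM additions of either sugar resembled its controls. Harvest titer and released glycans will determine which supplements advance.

The earlier plate will count only as showing inactivity under bolus dosing, because small additions over full glucose can conceal useful precursors.

The dose variable will be the mass fraction f of fed sugar replaced. At every feed from day 4, wells will receive 12f mg of test sugar and 12(1 − f) mg of glucose. Galactose will be tested at 10, 21, 42 and 83%, and fucose at 8, 17, 33 and 67%. Controls will receive glucose alone.

We will monitor glucose, viability and osmolality. Glucose exhaustion will prompt a lower f, since topping up would change the ratio.

Endpoints will be galactosylation and complex afucosylation, calculated as total afucosylated minus high-mannose glycans before normalization to controls.

Outside evidence is mixed, and ratio has not been separated from dose and timing. We will therefore compare each condition with the same test sugar dose and schedule over full glucose.

The lowest fraction reaching the reference range at acceptable titer will advance to pH-controlled bioreactors. Neither sugar will be dropped on bolus data alone.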